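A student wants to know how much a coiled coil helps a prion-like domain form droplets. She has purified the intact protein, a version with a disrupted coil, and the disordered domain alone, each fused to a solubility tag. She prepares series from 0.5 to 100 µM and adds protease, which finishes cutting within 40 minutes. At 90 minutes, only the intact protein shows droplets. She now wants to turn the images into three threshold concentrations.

Writing "above 100 µM" for the two clear series would claim a bound that the images cannot support. The right procedure follows from how a droplet comes to be seen.

1. A well shows droplets only if its concentration exceeds the threshold and the elapsed time exceeds cleavage time plus the delay before condensation.
2. A clear well therefore means either too little protein or too little time. A cleavage gel cannot distinguish these.
3. For weakly interacting prion-like proteins, the delay can reach 10–12 hours, probably because nucleation is slow. At 90 minutes, both thresholds are thus undetermined.
4. Because the delay mainly affects weak constructs, early scoring inflates the coil's contribution. The slowest construct must set the clock for all three.

She should therefore repeat the series, reaching 300 µM if possible, seal immediately after adding protease, and hold the temperature constant for at least 12 hours. That may not reach equilibrium, so she should reimage at 24 hours and continue if any boundary is falling. At one shared late time, each apparent threshold lies between the highest clear concentration and the lowest with round droplets.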